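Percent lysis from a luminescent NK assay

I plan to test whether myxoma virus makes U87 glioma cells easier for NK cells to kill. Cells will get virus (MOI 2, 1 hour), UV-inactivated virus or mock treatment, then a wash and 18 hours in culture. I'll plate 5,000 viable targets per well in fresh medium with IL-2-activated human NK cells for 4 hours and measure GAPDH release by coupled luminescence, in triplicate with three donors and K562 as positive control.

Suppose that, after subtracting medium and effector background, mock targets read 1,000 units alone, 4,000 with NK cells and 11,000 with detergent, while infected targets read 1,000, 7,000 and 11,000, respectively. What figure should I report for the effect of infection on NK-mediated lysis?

I first want to know whether the virus is killing cells by itself, since myxoma replicates in U87 and those deaths could be credited to NK cells. To explain the extra 3,000 units, it would have to release about 30% of the available GAPDH during the assay. But infected targets alone read 1,000, exactly like mock. Enzyme released during the preceding 18 hours leaves with the old medium, and only viable cells are counted in. Any damage from harvesting and replating would also appear in those target-only wells, so I can set this aside.

Next I wonder whether infection changes the signal per dead cell. A poxvirus can alter host protein content, and detergent could affect the coupling enzymes or luciferase. However, both detergent readings are 11,000, so the releasable signal is matched. Provided the readings are in the linear range, a detergent effect would rescale both percentages together and leave their ratio intact.

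Finally, NK cells contain GAPDH too, so could infected targets make them die more than they do in the effector-only wells? They would have to release the equivalent of roughly 1,500 much larger glioma cells, and do so only with infected targets. Washing and fresh medium remove most free virus, and four hours is short for viral killing of lymphocytes, so I think that is unlikely to contribute much.

I would therefore use the usual calculation. Mock specific lysis is (4,000 − 1,000)/(11,000 − 1,000), or 30%, and infected specific lysis is (7,000 − 1,000)/(11,000 − 1,000), or 60%. I would report that infection raised NK-mediated lysis from 30% to 60%, an increase of 30 percentage points, or twofold, at the effector-to-target ratio used. The UV-inactivated arm will show whether this requires active virus.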